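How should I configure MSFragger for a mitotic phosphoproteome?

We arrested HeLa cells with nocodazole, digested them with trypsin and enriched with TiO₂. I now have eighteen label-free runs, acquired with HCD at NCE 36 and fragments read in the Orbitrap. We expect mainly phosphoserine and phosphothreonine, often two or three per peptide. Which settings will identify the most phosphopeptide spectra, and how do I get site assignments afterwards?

Search phosphate only as a labile mass offset. At your energy, most phosphates dissociate during fragmentation. The precursor mass includes them, but many fragments do not, so a variable modification predicts peaks that are largely missing.

Keeping the variable modification alongside the offsets seems safer, yet it costs matches. For label-free runs like yours, expect offsets alone to give about 15% more than that hybrid and about a third more than a conventional search. The extra positional forms probably raise the score needed to pass FDR filtering, though that explanation is untested. Even your triply phosphorylated peptides can be identified from a summed offset.

1. Take phosphate out of the variable modifications.
2. Switch on labile mode and enter offsets of 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y.
3. Turn on delta mass localization and set the fragment remainder to −18.01056, the modification mass minus phosphoric acid. You would omit this for a phosphotyrosine enrichment.
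4. Leave the diagnostic ion and peptide remainder fields blank.
5. Keep neutral loss removal enabled, since ordinary water loss imitates the remainder.
6. Report mass shifts as variable modifications, run Percolator and filter to 1% FDR.
7. Assign sites with PTMProphet in lability mode, because the search cannot place multiple phosphates. Leave out the phosphoric acid neutral loss there, so water losses do not misdirect it.

These margins rest on limited human Orbitrap data and say nothing about localization accuracy. Count unique peptides and confident sites too, as they may rise much less than spectra, and inspect some new matches for convincing backbone and remainder ions.

Near NCE 25, a hybrid does about equally well. If you lower the energy or change instruments, compare variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3 on representative runs, with the same FDR and total phosphate limit.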